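Can a cell leave a gate without leaving the sample? Brain microglia that develop without the actin regulator Arp2/3 can: some lose much of the surface marker CD11b, for reasons unknown, so the standard selection may exclude the most abnormal cells.

So can neutrophils, which release the enzyme myeloperoxidase during isolation. Analysers that depend on it then call some of them monocytes. Both methods assume that an identifying signal survives a change of state.

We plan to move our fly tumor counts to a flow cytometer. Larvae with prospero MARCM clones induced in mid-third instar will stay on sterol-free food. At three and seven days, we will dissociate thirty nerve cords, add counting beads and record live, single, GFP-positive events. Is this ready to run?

Here too, one changeable signal decides who is counted, so dimming will register as disappearance. The GFP gate stands where the CD11b and enzyme gates stood, and day seven could show false regression.

In intact cords, many of these neuroblasts become quiescent-like within a week and lose GFP while retaining Miranda. How many a cytometer would miss is unknown. Widening the gate would admit normal cells, and dissociation destroys the clustering that identifies dark mutants, so validate by imaging first.

1. Reserve intact cords at both times, and stain for Miranda and GFP.
2. Count all cells in supernumerary Miranda clusters.
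3. Calculate their GFP-positive fraction at each time.
4. If it falls, measure persistence from the Miranda counts.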